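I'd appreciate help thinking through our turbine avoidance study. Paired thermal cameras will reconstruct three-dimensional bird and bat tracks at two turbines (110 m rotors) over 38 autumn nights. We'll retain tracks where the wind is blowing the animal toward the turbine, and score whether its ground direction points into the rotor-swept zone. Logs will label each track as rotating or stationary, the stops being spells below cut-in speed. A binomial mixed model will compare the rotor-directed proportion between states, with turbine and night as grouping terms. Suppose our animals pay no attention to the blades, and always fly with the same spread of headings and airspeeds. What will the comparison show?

Let's draw two arrows, the animal's velocity through the air and the wind's velocity. Their sum is the ground track we score. Reading direction as choice works for walking animals, or for fliers much faster than the wind, because the surroundings contribute little to their motion. Our birds and bats fly at speeds comparable to the wind, so we cannot assume that here.

Now we add the turbine states. Stationary means wind below cut-in, roughly 3 to 4 metres per second, while rotating means stronger wind. We also keep only tracks where the wind points toward the turbine. A longer wind arrow therefore pulls ground directions toward the rotor, even when headings and airspeeds stay exactly the same.

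Is that large enough to matter? For a rough illustration, we can take evenly spread headings and an airspeed of 8 metres per second. The share of directions in a narrow downwind sector rises by a factor of about one plus wind speed divided by airspeed. That gives 1.25 in a wind of 2 metres per second and nearly 1.9 in a wind of 7, so about half as many again point toward the rotor. The exact figure depends on positions and headings, but this could readily rival a behavioural effect. Grouping by turbine and night won't remove it, since rotation still follows wind speed within each night.

We should therefore expect a higher rotor-directed proportion when the blades are rotating, resembling attraction despite complete indifference. Real avoidance could be masked by the same drift. We should subtract the wind vector at flight height to recover headings, and compare observed tracks with a null simulation that adds the measured winds to unchanged flight behaviour. Simply adding wind speed as a covariate is weak because the states barely overlap. The cleanest comparison would use scheduled shutdowns above cut-in, giving us stationary and rotating blades in matched winds.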